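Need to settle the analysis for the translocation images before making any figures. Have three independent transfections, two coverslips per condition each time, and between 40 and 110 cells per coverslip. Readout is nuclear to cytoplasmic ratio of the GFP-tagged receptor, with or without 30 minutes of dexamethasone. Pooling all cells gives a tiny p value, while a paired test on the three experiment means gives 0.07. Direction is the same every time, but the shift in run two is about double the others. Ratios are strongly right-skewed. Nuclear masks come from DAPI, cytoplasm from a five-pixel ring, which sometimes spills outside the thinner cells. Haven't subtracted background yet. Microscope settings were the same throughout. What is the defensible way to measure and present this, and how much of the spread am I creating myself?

Treat the transfection as your replicate (n = 3), and remeasure first. Subtract local background, since it compresses ratios toward one. Clip the ring to a cell mask, leave a one or two pixel gap around the nucleus, and exclude saturated or barely expressing cells by fixed rules.

Average log2 ratios per coverslip, then per experiment, and run the paired t test on those. Plot cells faintly behind the paired means, reporting fold change with its 95% confidence interval. Drop the pooled p value, which is pseudoreplication.

To size your own contribution, compare the spread after each correction, and plot ratio against brightness and cell area. Ring spill inflates ratios in thin cells, while background subtraction may legitimately widen the spread. If you need firmer evidence, fix the number of additional transfections beforehand.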